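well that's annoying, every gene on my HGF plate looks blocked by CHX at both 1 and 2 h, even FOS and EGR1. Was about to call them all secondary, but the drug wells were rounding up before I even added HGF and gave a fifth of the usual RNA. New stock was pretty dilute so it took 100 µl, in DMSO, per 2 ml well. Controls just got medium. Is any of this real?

Probably not, so don't call anything secondary from this plate. Adding 100 µl to 2 ml gives nearly 5% DMSO, which is enough to explain the rounding and could well account for the poor yield and lost response. FOS and EGR1 are the giveaway, as they need no new protein and normally go higher with CHX. With medium-only controls, you can't separate solvent from drug.

Make a fresh stock at 10 mg/ml in DMSO and add 2 µl per 2 ml, giving 10 µg/ml CHX and 0.1% DMSO. Premix it in some of the well's own medium so the cells don't meet neat solvent. CHX also dissolves in water at that concentration with some mixing, if you'd rather avoid DMSO. Recheck the old stock's arithmetic too, since an overdose is the next suspect, followed by cells that were already struggling after serum starvation.

Before another full plate, run a small pilot with vehicle, HGF plus vehicle, CHX alone and CHX plus HGF, keeping the solvent equal. Pretreat for 15 to 30 minutes, leave the drug in and harvest 30 to 60 minutes after HGF. Add one HGF well with 5% DMSO and no CHX, because rounding and a lost FOS response there would pin it on the solvent. You want flat cells, comparable RNA yields and FOS and EGR1 at least as high with CHX as without. Confirm the translation block by puromycin labelling or by loss of FOS protein induction.

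If the cells still round up at 0.1% DMSO, titrate CHX down to the lowest dose that blocks translation and shorten the starvation, or try emetine. If they look healthy but FOS stays flat, blot for phospho-MET and phospho-ERK at about 10 minutes to check the signalling.

Once the pilot works, repeat the 1 and 2 h plate with those four conditions. Genes that lose induction while FOS and EGR1 still respond are your secondary candidates.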